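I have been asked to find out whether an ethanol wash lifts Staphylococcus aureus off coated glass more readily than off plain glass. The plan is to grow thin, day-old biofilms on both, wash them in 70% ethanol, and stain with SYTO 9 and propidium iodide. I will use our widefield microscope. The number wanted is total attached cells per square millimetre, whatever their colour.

Ethanol, staphylococci and this dye pair remind me of hollow green rings. Those cells are probably damaged, yet at widefield resolution they can pass for live ones. Reports vary between labs, so for a survival estimate I would need to check our own system with high-resolution images and matched colony counts.

But does that touch the number I have been asked for? A ring is one attached cell, just as a filled green cell or a red cell is. Moving it from the live column to the damaged column leaves the sum unchanged. I therefore have no need to resolve rings or decide what they mean for this job.

I will combine the two channels and count each cell once, taking care that a cell showing both colours isn't entered twice. Then I will divide by the imaged area and compare washed with unwashed samples for each surface. The widefield microscope will do, so I am going ahead as planned and labelling the result as total attached cells.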